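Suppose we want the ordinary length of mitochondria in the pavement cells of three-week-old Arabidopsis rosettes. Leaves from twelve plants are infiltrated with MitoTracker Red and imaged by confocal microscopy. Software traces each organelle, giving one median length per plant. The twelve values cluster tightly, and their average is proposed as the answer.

Estimate native length from unstained plants expressing a mitochondrial reporter. The reason follows from how a measurement arises.

Let L be native length, b the factor by which staining changes the organelle, and d the factor introduced by imaging its dye outline. Each plant yields approximately L × b × d, plus noise. Averaging reduces the noise but leaves both factors. Their product can exceed one with MitoTracker Red, although the available evidence fixes neither its size nor its mechanism.

An unstained reporter plant instead yields L × r, where r represents the reporter's own influence. Agreement with a differently targeted reporter supports r being near one.

Now divide reporter plants between staining and mock infiltration, matching handling, cell layer and prior light. If handling contributes h, the reporter channel gives L × r × h × b and L × r × h. Their ratio isolates b. Using group means of plant medians, percentage bias is therefore 100 × (stained / mock − 1), with uncertainty estimated across plants.

Comparing channels inside a stained cell gives only d / r. Because b cancels, perfect overlap cannot show that staining is harmless.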